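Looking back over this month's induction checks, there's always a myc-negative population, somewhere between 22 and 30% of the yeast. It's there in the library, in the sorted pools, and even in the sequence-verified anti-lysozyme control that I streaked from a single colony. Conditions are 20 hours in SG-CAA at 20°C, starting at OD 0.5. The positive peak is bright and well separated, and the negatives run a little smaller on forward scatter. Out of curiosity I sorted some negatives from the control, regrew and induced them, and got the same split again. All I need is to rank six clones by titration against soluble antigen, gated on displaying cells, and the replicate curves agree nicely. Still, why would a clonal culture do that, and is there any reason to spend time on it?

Nothing is wrong, and I wouldn't spend time on it. A negative fraction of 22 to 30% is normal in yeast display, even from a single colony.

Part of it is plasmid loss. The usual CEN/ARS vectors occasionally missegregate, and cells without one linger even in selective medium. The rest is largely physiological, since genetically identical cells differ in age and in how readily they respond to galactose. The lower forward scatter fits young daughters or cells that stalled at the medium change and have built little new wall carrying the fusion.

Your sort supports this. A stable nondisplaying mutant would have given a mostly negative culture. Instead, selective regrowth left the plasmid-free cells behind, and the others recreated the original mixture.

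Carry on ranking the six clones, fitting median antigen fluorescence within the same myc-positive gate. Just keep antigen in roughly tenfold excess over displayed protein at the lowest concentrations and allow time for equilibrium, so tight binders don't look alike. The negatives even provide a handy internal control for nonspecific binding. I'd only revisit this if they climbed past about half or the positive peak dimmed, in which case start with a fresh colony and fresh medium.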